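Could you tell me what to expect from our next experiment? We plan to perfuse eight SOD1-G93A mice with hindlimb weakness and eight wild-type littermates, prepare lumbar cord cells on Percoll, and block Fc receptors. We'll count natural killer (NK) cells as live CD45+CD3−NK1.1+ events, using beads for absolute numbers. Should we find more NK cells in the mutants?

You may well find more events, but notice that one positive marker names your cells, in a tissue far from where it earned its reputation. A marker is only known to be exclusive among the populations someone examined, and any others that carry it get counted under the same name. Fly geneticists meet this with moody-GAL4, a tool for targeting surface glia that also acts in many deeper glia in the young larval brain.

Your gate removes T cells but leaves myeloid cells eligible. In symptomatic SOD1-G93A cord, microglia and CD45-high F4/80+ cells can themselves be NK1.1-positive. Microglia also upregulate Klrb1c, the NK1.1 gene, which suggests real expression that Fc blocking won't remove. Your mutants could therefore gain events without gaining NK cells, or any innate lymphoid cells.

Laboratories disagree here, so test it in your cords. Add CX3CR1, F4/80, NKp46 and CD49b. Set aside CX3CR1+ microglia and macrophages and any remaining F4/80+ cells, then count CD3−NK1.1+NKp46+CD49b+ events. Finally, display your original gate on CD45 versus CX3CR1 to see where the extra events lie. Report NK accumulation only if it survives myeloid exclusion.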